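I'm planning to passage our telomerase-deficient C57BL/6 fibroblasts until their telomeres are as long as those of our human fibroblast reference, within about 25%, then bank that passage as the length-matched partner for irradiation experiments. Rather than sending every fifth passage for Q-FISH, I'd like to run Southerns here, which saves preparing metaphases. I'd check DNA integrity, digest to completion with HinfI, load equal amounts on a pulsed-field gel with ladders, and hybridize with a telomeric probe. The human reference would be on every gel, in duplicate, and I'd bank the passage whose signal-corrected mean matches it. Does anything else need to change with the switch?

Q-FISH measures signal from the telomeric repeats themselves, whereas a Southern measures the whole terminal restriction fragment, including the DNA between the last HinfI site and the repeats. In human cells that extra segment commonly contributes a few kilobases. Mouse chromosome ends have different subtelomeric sequences, so there is no reason to assume that they contribute the same amount.

Every planned control could pass with that difference still present. Intact DNA rules out degradation, complete digestion rules out partial products, and pulsed-field separation handles the long mouse fragments. Duplicate human lanes establish reproducibility, while signal correction addresses the stronger hybridization of longer repeat tracts. None reveals how much of each fragment is telomere. For illustration, two samples averaging 9 kb, with flanking segments of 2 and 5 kb, would carry 7 and 4 kb of repeats. An offset that hardly matters at the starting length of C57BL/6 telomeres could thus exceed your 25% tolerance at the endpoint, and a length effect on radiation response could then be read as a species difference.

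The size and direction of that offset are unknown for these two lines, so subtracting a standard value would not settle it. Adding restriction enzymes might reduce it without making it equal. Southerns remain useful for following shortening within the mouse line, where the flanking DNA should stay roughly constant, so most of the metaphase preparations can still be avoided.

Switch to Southerns for monitoring, with two changes. Freeze vials at each sampled passage, since the true match may come before the apparent one. Then, as the mouse fragments approach the human range, send two or three spaced passages for Q-FISH alongside the human reference in the same run. Bank the passage that falls within 25% by that measurement. If all are too short, return to an earlier vial, and if all are too long, continue passaging, using the paired measurements to set a corrected Southern target.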